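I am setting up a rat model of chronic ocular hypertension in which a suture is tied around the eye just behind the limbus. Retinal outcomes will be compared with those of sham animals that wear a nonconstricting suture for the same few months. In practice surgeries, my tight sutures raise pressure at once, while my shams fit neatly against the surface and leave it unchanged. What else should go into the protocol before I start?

The priority is a much looser sham. A neatly fitting loop seems to tighten with time, so an eye that reads normal today may be chronically hypertensive in about a month, even in an adult.

First, require visible space between thread and conjunctiva after knotting, since room for forceps is too weak a test. Second, as the necessary gap is unknown, photograph pilot eyes and copy those still normotensive after five weeks or more. Third, record awake pressures weekly throughout, judging shams by a rule written in advance, such as at least four readings in five below 20 mmHg.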